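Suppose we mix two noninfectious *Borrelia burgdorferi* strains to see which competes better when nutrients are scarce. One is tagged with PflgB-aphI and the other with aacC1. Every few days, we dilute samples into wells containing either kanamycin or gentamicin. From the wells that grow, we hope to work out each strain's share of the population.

Those counts work only if each drug excludes the other strain. At the usual 40 µg/mL gentamicin, both may grow, because PflgB-aphI can shift the inhibitory concentration from roughly 20 to 80 µg/mL. You would overcount the aacC1 strain. Use at least 80 µg/mL, just as you would when adding a gentamicin marker to an aphI parent. Backgrounds may differ, so before mixing, grow each strain alone in twofold gentamicin dilutions. Pick a dose that stops your aphI strain for the full incubation while its competitor grows freely.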